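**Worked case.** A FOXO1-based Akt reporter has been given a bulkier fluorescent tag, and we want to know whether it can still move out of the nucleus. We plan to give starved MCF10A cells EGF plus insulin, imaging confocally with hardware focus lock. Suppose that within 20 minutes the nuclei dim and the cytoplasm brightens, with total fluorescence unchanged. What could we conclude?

**Solution.** Focal drift can mimic nuclear dimming, but the focus lock takes care of that. More interesting is that the reading closely follows a stimulus that activates many pathways, when a sensor may respond to enzymes besides its intended one. Indeed, this kind of reporter becomes Akt-specific in these conditions only after about an hour, probably because other kinases drive some early export.

That misleads only if the movement is credited to Akt, a claim that would need a later window validated with inhibitors. Our question is whether the tagged protein can move, and export driven by any kinase answers it. Conclude from the 20-minute images that the new tag permits export.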